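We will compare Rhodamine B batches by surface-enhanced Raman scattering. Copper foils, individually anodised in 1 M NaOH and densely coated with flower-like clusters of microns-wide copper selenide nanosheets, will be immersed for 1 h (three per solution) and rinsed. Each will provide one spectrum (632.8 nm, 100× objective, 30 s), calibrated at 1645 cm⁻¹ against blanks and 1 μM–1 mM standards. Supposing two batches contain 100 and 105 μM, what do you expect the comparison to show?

The comparison is very unlikely to resolve the two batches, and the 100 μM batch could easily appear the stronger.

The true signal difference is at most about 5%, and less if adsorption is approaching saturation. A 100× objective samples a spot roughly 1 μm across, smaller than a single nanosheet. Each spectrum therefore depends on whether the laser hits a face, an edge or a gap, which changes the enhancement, focus and amount of dye sampled. Separate anodisation and rinsing add variation between foils.

Even with an optimistic rough scatter of 15% per spectrum, three spectra per batch give a standard error on the difference of about 12%, over twice the effect sought. The standards can show a trend across orders of magnitude, but cannot correct for the particular spot measured on another foil.

Use absorbance near 554 nm instead, after accurate twentyfold dilution, which should readily resolve 5%. If Raman is essential, add an internal standard and average maps of many spots across several foils.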